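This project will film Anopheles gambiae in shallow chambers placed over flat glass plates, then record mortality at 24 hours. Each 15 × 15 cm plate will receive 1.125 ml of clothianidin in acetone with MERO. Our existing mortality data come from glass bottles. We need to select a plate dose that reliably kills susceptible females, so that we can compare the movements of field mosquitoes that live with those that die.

Clothianidin with MERO can be ten to over a hundred times weaker on tiles than in bottles, and making the tile from glass does not close the gap. We therefore will not adopt the bottle dose per area.

Because potency on tiles depends strongly on the adjuvant, we will choose its level first, beginning at 2000 ppm and checking survival in MERO-only chambers. All dilutions will contain the chosen level.

Susceptible females will encounter eight fivefold dilutions starting at 500 mg/m², or 10 mg/ml. Plates will dry for an hour before 30-minute exposures. We will fill in the rising part of the curve and require mortality to level off near 100% across independent coating batches.

A regression on log dose will estimate the dose killing 99.9%. We will double it and divide by 50 to obtain mg/ml, then leave volume and timings unchanged.

Evidence for this format is sparse, so filming sessions will include reference females and standard bottles. Reference survival will trigger an assay review, and only standard assays will support resistance claims.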